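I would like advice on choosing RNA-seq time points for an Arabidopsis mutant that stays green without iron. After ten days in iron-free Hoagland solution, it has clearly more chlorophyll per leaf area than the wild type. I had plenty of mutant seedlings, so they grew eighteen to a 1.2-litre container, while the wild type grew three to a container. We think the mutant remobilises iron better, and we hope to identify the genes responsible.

Confirm the phenotype at equal density before paying for sequencing. Your mutant had one sixth of the wild type's manganese and zinc per plant, as supply is concentration × volume ÷ plants. Both metals enter through the uptake system activated by iron shortage and appear to worsen chlorosis. Even wild-type plants would probably look greener at eighteen per container, so your gene list could reflect crowding as much as genotype.

Regrow both lines at three per container, with and without iron, in several containers each. Keep manganese and zinc at full strength, provide enough sulphate and renew everything together. Include both lines at eighteen as well, because the evidence is too limited to say how much of your gap density explains.

Measure chlorophyll, iron, manganese and zinc in leaves that develop during treatment. If the lines match at equal density, this phenotype gives you no reason to sequence. If the mutant remains greener with less manganese and zinc, consider altered metal uptake alongside remobilisation. Then collect RNA at 400 ml per plant, before and just after the wild type begins to yellow.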